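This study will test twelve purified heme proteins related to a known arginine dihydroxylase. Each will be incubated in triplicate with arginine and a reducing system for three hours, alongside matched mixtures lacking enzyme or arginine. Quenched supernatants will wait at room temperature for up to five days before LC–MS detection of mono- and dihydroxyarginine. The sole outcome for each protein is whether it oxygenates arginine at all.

Quenched supernatants of this kind can keep changing, with Nδ,Nω-dihydroxyarginine disappearing inside a week at room temperature as the monohydroxy signal strengthens. That matters when peaks are used to decide which nitrogen reacts first or how much substrate is hydroxylated twice. Such questions call for remeasuring protein-free aliquots as they age.

Here the outcome is only the presence of oxygenation. Enzyme-dependent monohydroxyarginine demonstrates it equally well whether the compound left the active site in that form or arose later from a dihydroxy product. The analysis will therefore need neither a storage series nor isomer resolution.

We will extract ion chromatograms for both product masses, normalize peak areas to an internal standard and confirm monohydroxyarginine against an authentic standard. Each protein will be compared with its matched controls, using a detection threshold of the higher control mean plus three standard deviations.

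A protein will be scored as active if either product exceeds that threshold in all three replicates. All others will be reported as having no confirmed activity under these conditions.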